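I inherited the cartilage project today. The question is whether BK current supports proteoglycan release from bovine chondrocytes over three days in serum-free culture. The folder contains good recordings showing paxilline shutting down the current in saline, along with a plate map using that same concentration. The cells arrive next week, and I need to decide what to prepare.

Those recordings only tell me what paxilline does in saline. Medium can blunt a blocker within minutes even without serum, though I don't know that it does for this one. I'll incubate a rising dose series in our medium, for 15 minutes alone and three days with chondrocytes, then apply it to clamped BK-expressing cells beside a drug-free medium control. Percentage block is 100 × (1 − drug current / control current). My plates must include a dose that still blocks strongly on day three. Otherwise, unchanged release could simply mean I underdosed.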